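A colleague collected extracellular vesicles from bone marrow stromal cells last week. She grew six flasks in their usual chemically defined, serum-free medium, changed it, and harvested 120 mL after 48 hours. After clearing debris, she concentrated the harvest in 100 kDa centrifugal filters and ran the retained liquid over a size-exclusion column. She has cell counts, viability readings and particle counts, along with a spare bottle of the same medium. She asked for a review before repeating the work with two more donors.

The procedure is sound, and she can keep it.

A 100 kDa membrane causes trouble when serum is passed through it and the filtrate is fed to cells. Most serum protein and much of the growth factor activity stay behind with the bovine vesicles, so stem cells can divide more slowly while still looking viable. Her medium contains no serum, however, and it met the membrane only after harvest. The cells had their full, familiar medium throughout, and there is no serum depletion step to replace.

For the next donors, she should proceed as follows.

1. Seed the flasks at the same density and a similar passage, so that the cultures are comparable.
2. At the medium change, put an equal volume into flasks without cells. Defined supplements can contain aggregates that register as particles, and the spare bottle will serve for this blank.
3. Harvest after 48 hours, and record the volume, cell number and viability. Dying cells release debris that inflates particle counts.
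4. Spin at 300 × g for 10 minutes to remove cells, then spin the supernatant at 2,000 × g for 20 minutes to remove debris.
5. Concentrate in the 100 kDa units without letting the membranes dry, and keep the retained liquid.
6. Run the column and pool the same fractions each time. Process the blank identically.
7. Count particles in both preparations with the same instrument settings. Divide the sample count by the blank count as an indication of purity, and subtract the blank to estimate yield.
8. Multiply the net concentration by the final volume, then divide by cell number to compare donors.

She should report the results as particles, since the counter cannot establish that each one is a vesicle. Her first preparation remains usable and needs only its matching blank.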